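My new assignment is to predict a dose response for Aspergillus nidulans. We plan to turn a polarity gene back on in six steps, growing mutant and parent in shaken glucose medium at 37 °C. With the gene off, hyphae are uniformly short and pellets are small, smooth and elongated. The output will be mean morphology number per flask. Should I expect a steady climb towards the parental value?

A steady climb assumes that everything inside the index works in the same direction. Where components oppose one another, their net effect can be tiny although each is large. I remember this from seedlings shifted onto the pigment inhibitor fluridone: extra branches on the older root offset missing ones on the younger root, and the total conceals both.

My index goes roughly as (solidity/aspect ratio)^1.5. Rescue should bring aspect ratio down, but the formula can't tell me what solidity will do. In A. niger it can fall too, as normal hyphae emerge here and there from a stunted surface. That account rests on visual inspection in a different species, so I can only suspect it here. Still, I could mistake a responsive strain for a failed construct.

I'll predict larger, rounder pellets, and warn that morphology number may stay flat while they recover. To find out, I'll request separate dose curves for all the components. Doses should be ranked by their remaining gaps from the parent in diameter, aspect ratio and pelleted percentage. If solidity drifts away from the parent, I'll check whether the fringe is healthy or damaged before interpreting it.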